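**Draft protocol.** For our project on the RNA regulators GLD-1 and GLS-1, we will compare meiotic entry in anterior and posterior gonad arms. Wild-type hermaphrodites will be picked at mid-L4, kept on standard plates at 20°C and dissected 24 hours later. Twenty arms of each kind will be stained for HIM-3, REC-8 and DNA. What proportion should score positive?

**Comments.** Uneven age is the obvious concern, but picking at mid-L4 deals with it.

The protocol infers a cell's state from a protein it makes, which can mislead when a perturbation separately removes that protein's signal. In *gld-1 gls-1* mutants, for instance, HIM-3 is undetectable despite meiotic entry, for unknown reasons. That problem needs a perturbation, and these worms are untreated wild type, with both regulators intact. Expect essentially every undamaged arm of either kind to be positive, and use the usual method.

1. Dissect and fix both kinds of arm identically, recording which is which.
2. Stain with anti-HIM-3, anti-REC-8 and DAPI.
3. Scan from the distal tip to where nucleoplasmic REC-8 falls and crescents appear.
4. Score arms with HIM-3 on chromosomes beyond that point as positive, and report both fractions.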